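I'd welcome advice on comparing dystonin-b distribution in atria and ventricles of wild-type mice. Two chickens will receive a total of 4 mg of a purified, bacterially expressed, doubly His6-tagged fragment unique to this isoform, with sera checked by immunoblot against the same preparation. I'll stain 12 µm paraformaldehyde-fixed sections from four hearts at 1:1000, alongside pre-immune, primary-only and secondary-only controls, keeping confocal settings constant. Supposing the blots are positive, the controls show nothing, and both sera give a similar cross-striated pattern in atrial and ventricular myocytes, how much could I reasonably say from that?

You could report similar cross-striated immunoreactivity in atrial and ventricular myocytes, probably representing dystonin-b. Agreement between two birds, with blank controls, makes background or one animal's stray antibody unlikely.

The blots could partly reflect antibodies against His6 or bacterial contaminants, since you are testing the immunogen itself. Those are unlikely to explain the images, however, because mouse heart has no tagged protein and such antibodies would need to cross-react with something regularly arranged along the myofibrils in both cases.

Describe the pattern as staining with antisera against a dystonin-b-specific fragment. Definitive assignment would need its loss in tissue lacking the isoform, and similar patterns do not establish equal amounts.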